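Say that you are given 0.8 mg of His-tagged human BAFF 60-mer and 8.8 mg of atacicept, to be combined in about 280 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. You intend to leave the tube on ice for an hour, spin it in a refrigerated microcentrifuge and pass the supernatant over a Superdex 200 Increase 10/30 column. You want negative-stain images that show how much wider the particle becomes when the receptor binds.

Question 1. What would the column deliver if you followed this plan?

Answer. It would deliver free atacicept and little or no complex. At these concentrations the mixture precipitates heavily on ice, so the spin puts the particles you want at the bottom of the tube.

Question 2. How should you change the plan?

Answer. Keep the pellet, which looks ruined but is not irreversibly crosslinked. Set the supernatant aside until the complex is recovered, and redissolve the pellet in the same HEPES buffer at room temperature. Run this solution on the column at room temperature and 0.6 ml/min, and collect the early peak that precedes free atacicept. Keep the sample off ice, because chilling brings the precipitate back.

Question 3. How will you recognize the complex?

Answer. Aggregates also elute early, so the identification comes from the images. Dilute the peak to 20 µg/ml, apply 2.5 µl to a grid and stain with 2% (w/v) uranyl formate. Prepare BAFF alone alongside it, and look for intact, coated particles about 340 Å wide against bare ones of about 220 Å.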